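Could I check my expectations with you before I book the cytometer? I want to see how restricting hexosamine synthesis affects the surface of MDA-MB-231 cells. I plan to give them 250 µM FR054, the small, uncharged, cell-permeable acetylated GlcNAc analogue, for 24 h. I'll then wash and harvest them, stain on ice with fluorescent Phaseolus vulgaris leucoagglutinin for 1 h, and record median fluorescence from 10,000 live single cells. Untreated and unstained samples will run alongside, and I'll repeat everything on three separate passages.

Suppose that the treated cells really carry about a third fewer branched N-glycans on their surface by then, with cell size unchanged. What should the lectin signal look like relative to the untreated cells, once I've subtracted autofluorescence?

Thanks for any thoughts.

Your signal will report how much lectin stays bound to each cell. PHA-L recognises galactosylated complex N-glycans bearing the β1,6 GlcNAc branch, and on ice, with dead cells excluded, it reports essentially the surface pool. That is a good match to what you want, assuming the β1,6 branched structures fall along with branched glycans generally.

I considered whether FR054 itself could create or hide a difference. A free sugar can compete for a lectin, but PHA-L needs an extended oligosaccharide, and a small GlcNAc analogue is a very poor substitute. Washing also removes the extracellular compound, and it has no chromophore that would fluoresce in your usual channels. If the glycans were unchanged, I would expect the two histograms to overlap. Any stress-related autofluorescence should be small beside a bright lectin stain, and unstained treated cells let you subtract it properly.

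The other question is whether binding tracks glycan number. PHA-L is multivalent, so lower glycan density can reduce binding somewhat more than proportionally. Conversely, if cells exhausted the lectin, both samples would take up similar amounts and the difference would shrink. Hiding a one-third loss would require substantial depletion or crowding, which is unlikely with a titrated stain and equal, modest cell numbers. These effects are more likely to shift the size of the drop a little than to erase it.

You should therefore see the treated population shift to lower fluorescence, with a corrected median of roughly 65–70% of untreated. On a logarithmic axis that is a modest shift of about 0.17 decades, so the histograms will overlap considerably, but the medians should be readily distinguishable. Harvest both groups identically, give the controls the same solvent, and go ahead and book the cytometer.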